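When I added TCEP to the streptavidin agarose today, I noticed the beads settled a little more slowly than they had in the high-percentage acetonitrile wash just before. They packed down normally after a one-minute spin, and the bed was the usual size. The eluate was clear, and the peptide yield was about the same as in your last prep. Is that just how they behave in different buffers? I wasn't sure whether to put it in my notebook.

Yes, that's normal. Acetonitrile is less dense and less viscous than water, so agarose beads sink faster in a high-percentage wash and more slowly once they are back in an aqueous solution such as your TCEP buffer. The usual bed size, clear eluate and comparable yield all say the prep went fine.

It's worth one line in your notebook, such as "Beads settled more slowly in TCEP than in the acetonitrile wash, packed normally after a one-minute spin, yield as usual." Keep using that spin before taking off the eluate, and carry on as planned.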